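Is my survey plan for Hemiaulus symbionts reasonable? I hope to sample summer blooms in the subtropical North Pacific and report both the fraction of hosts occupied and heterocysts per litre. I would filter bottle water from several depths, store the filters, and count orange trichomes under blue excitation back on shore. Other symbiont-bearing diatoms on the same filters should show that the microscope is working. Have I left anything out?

Yes, you need to examine live cells at sea. In bloom-forming Hemiaulus, the symbiont can fluoresce red and be invisible on filters, so hosts look empty even when nearly all carry it. Orange symbionts in other diatoms do not validate that zero.

The cause is unknown. The evidence is informal, from H. hauckii near 30°N with 10 µm filters and 480 nm excitation, so check your own population and optics.

1. Collect live cells with a vertical tow of a 35 µm net through the upper 50 m.

2. Crush cells slightly on glass and tease their contents apart. This is the essential step, because most intact cells conceal the red form even on glass. It takes minutes, and you cannot recover live material after the cruise.

3. Use transmitted light and epifluorescence that passes red. Look for trichomes with heterocysts, whatever their colour, and record heterocysts per positive host. Score a negative only after dispersing the contents.

4. Split a fresh sample and score about 30–50 cells from several chains in each of three ways: on your filter, intact on glass and crushed. Try green excitation on the filter if available.

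5. Count hosts separately, since crushing net-caught cells gives neither depth resolution nor counts per litre. Settle 50 ml of formalin-preserved bottle water and use an inverted microscope.

6. Check that prevalence and heterocysts per host are similar across your depths. If so, try estimating heterocysts per litre as hosts per litre × prevalence × mean heterocysts per positive host. Use local ratios, and state that the estimate assumes net-caught cells represent the bottle samples.

If crushing reveals nothing extra, keep your filter counts. If crushed cells are also empty, report none detected and the number scored. If crushing reveals missed symbionts, use the crushed-cell scores with your separate host counts.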